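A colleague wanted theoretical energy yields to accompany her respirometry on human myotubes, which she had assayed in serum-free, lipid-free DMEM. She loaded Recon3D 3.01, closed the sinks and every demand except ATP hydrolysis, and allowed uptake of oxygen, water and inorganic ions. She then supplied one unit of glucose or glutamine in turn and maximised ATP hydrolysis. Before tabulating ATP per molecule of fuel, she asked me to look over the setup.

The objective here is ATP hydrolysis, and nothing requires the model to make biomass. That settles the concern raised by seeing this model version alongside a lipid-free medium.

Recon3D 3.01 runs into trouble when asked to grow without lipids and with its sinks closed. Its membrane phospholipids need the placeholders Rtotal, Rtotal2 and Rtotal3, which it cannot build from real fatty acids and normally obtains through a triglyceride sink acting as a source. A growth calculation therefore needs real acyl-CoAs pooled into Rtotal-CoA, with reversible links to the other two forms.

Oxidising glucose or glutamine requires no net phospholipid synthesis. Glycolysis, the citric acid cycle and the respiratory chain all carry flux without those placeholders, so her calculation needs no added reactions.

I told her to go ahead as planned. She should run the usual control that ATP production is zero with no fuel, divide each maximum ATP flux by the corresponding fuel uptake, and label the ratios as theoretical maxima.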